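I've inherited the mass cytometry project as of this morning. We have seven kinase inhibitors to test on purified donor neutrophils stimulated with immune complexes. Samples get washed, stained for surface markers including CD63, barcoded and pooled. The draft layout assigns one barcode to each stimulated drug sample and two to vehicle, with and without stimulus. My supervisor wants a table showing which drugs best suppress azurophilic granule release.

What worries me most is that first wash, because it discards the released cargo. However many channels I acquire, CD63 tells me only that some CD63-bearing membrane reached the surface, and granules aren't its sole source. A drug could abolish myeloperoxidase (MPO) release and leave something like half the staining, while a drug against another pathway could suppress both. My table would then be in the wrong order.

I also need sixteen barcodes instead of nine. Disturbing kinase signaling can lower CD63 at rest, and subtracting vehicle's baseline would make that look like blocked release.

Here is how I'll run it.

1. I'll try the immune complexes alone first. MPO might rise just twofold, so I need its scatter to decide on donor numbers.
2. Each drug and vehicle gets a stimulated and an unstimulated tube, with identical cell counts and timing.
3. Before washing, I'll chill, spin and freeze the supernatants at −80°C with protease inhibitors.
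4. I'll run the MPO ELISA at about 1:30 to 1:50 initially, making sure readings land on the curve.
5. The intact cells get a viability stain, a neutrophil marker and CD63, read as both intensity and percent positive. Drugs that kill cells are out, as leaked MPO would confuse things.
6. Per donor and readout, I'll take Δ as stimulated minus unstimulated under the same treatment, then compute percent inhibition = 100 × (1 − Δdrug / Δvehicle).
7. I'll sort on average MPO inhibition from three or more independent runs, show CD63 next to it and call indistinguishable drugs tied.

I'll also tabulate resting CD63 against vehicle and each drug's fold rise, checking total CD63 in permeabilized cells if baselines move. Insoluble complexes will need an uptake check. Conflicts get settled on cargo, ideally with elastase too.

Support for that "half" is slim, so I can't use it to rescale CD63, and short incubations may barely alter baselines. I'll learn both from my own tubes.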